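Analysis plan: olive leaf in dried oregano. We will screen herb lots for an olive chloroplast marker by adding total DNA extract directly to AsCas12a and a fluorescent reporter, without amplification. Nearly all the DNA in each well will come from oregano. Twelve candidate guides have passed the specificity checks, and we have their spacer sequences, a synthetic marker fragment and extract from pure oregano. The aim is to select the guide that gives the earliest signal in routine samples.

Candidates will be ranked by their seed, the eight spacer bases nearest the PAM, read on the guide strand. Seeds with about five or more purines will come first, ordered by lowest GC content. Pyrimidine-rich seeds, particularly uracil-rich ones, will come last.

Oregano DNA can delay the enzyme at decoys, which are sites with a PAM and a matching seed. Decoy counts will be secondary, used mainly to flag abundant repeats. Guides with equally frequent decoys can be slowed by severalfold different amounts, probably in part because some linger longer at each one.

The four leading guides will be run in triplicate with and without oregano DNA at the working concentration. After subtracting no-target controls, we will find the time to half of plateau fluorescence. Robustness will be reported as r = (half-time with background) / (half-time without background). The shortest half-time with background will determine selection.

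The composition rules rest on limited evidence from nanomolar target in synthetic random DNA, so we will confirm the choice at realistic marker levels.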